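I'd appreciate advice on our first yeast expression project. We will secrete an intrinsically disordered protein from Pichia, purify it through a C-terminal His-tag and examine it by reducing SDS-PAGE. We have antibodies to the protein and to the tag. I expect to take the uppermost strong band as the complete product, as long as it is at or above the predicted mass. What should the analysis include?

Establish both ends of that uppermost band before you name it. Have its N-terminus sequenced, and test its C-terminus by blotting reduced eluate with each of your antibodies, with about the same amount of a tagged control alongside.

Your proposed rule could pass a fragment. In this kind of expression, a truncated chain carrying O-linked sugars can migrate far above the predicted mass of its parent. Its presence in the eluate would not prove that it has a tag, since tagless material can be retained on Ni-NTA despite guanidine.

Sequence the other major bands too, and interpret them as follows.

- A single correct start with a tag signal supports full length.
- An internal start identifies a fragment, however high it runs.
- Target signal without tag signal suggests that the C-terminus is missing.
- Several starts mean that the band is a mixture.

Stain a lane of concentrated eluate as well, to look for small pieces. If you cannot get the end data yet, report each band by apparent mass and leave its length open.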